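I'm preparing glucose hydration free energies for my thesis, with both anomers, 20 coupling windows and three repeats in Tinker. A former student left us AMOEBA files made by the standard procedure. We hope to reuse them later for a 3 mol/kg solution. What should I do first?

First, find out whether those files hold full gas-phase oxygen quadrupoles. Standard practice borrows a 0.6–0.7 multiplier from simple alcohols, which underbinds water at each glucose hydroxyl. Expect hydration some 4–6 kcal/mol less favorable than the commonly quoted measurement, although that benchmark is not firm.

Regenerate unscaled multipoles with Poltype2, compare, and divide any multiplier out of every affected component. Use those full-strength values for both anomers.

Validate the 3 mol/kg project separately. Concentrated glucose diffuses too slowly even with the multiplier, and removing it slows things further.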